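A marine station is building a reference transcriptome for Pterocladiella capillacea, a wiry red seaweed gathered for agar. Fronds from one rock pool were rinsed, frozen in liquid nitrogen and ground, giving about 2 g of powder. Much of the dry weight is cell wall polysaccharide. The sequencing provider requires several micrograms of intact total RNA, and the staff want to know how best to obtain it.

The RNA in the final tube is the product of three terms:

Yield = amount released × fraction surviving RNases × fraction recovered during purification.

CTAB with lithium chloride precipitation improves recovery where contaminants defeat columns, as phenolics and alginate do in brown seaweeds. Its cost is lengthy handling and precipitation loss. Agar-producing reds carry fewer interfering compounds, so they probably pay that cost for little benefit. It follows that you should inactivate RNases immediately and capture the RNA quickly.

Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge at 15,000 g for five minutes, mix the supernatant with an equal volume of absolute ethanol, and bind, wash and elute on a silica RNA column. A standard plant column kit also works.

Expect roughly four or more times the CTAB yield, generally with better integrity. Few species support this expectation, so pilot in triplicate from one powder, looking for a 28S/18S ratio of at least 1.0.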